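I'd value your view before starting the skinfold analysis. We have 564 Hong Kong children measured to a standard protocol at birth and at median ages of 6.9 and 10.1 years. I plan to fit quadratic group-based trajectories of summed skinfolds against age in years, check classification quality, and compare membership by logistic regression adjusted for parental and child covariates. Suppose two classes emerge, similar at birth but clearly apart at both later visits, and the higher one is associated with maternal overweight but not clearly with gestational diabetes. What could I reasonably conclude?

Let's put three clusters of points on the age axis, at birth, around seven and around ten. Could the uneven spacing manufacture the classes? We are fitting against age in years, so using each child's actual age handles both the unequal gaps and the scatter within visits. A quadratic also has three coefficients, enough to pass through each class's mean at three ages. It cannot tell us what happened in infancy or at the adiposity rebound, but our classes are separated at ages we actually observed.

Next we ask whether the children being compared differ in some other way. If children of overweight mothers attended later, they would have somewhat thicker folds, and an imperfect age curve might not cancel that fully. But a few months of growth should be small beside a clear class separation, so we would need a large, systematic age difference at both visits. Nothing here suggests one. Caliper error grows with thicker folds, but under a common protocol it is likelier to blur membership than to create this association.

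Then we look at the two maternal exposures. Overweight and gestational diabetes overlap, so adjusting one for the other costs precision, and any misclassification tends to weaken associations. With 564 children, the number both exposed to diabetes and in the higher class may be modest. We should read that interval for the effects it still allows.

Provided classification is good, we can conclude that subcutaneous adiposity in this cohort is usefully summarised by two patterns, similar at birth and apart by about seven years, and that maternal overweight is associated with higher adjusted odds of the higher pattern. An independent association with gestational diabetes was not demonstrated, although a modest one may remain possible. That is a sound observational result, which leaves open when the divergence began and whether it reflects pregnancy, genes or the shared household.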